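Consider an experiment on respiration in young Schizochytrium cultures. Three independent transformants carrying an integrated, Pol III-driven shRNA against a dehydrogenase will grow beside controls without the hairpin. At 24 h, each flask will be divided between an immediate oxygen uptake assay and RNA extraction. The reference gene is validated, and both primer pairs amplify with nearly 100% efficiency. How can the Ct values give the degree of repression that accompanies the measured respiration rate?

Reducing the calculated knockdown to allow for culture aging would understate the repression in these cells. Hairpin silencing in Schizochytrium can weaken later in a run, and that matters when an early sample stands in for an older production culture. Here, RNA and oxygen uptake come from the same flask at 24 h. The measurement already describes the age and conditions of interest, so the ordinary derivation applies.

First, relate Ct to starting material. A sample with N copies of a cDNA contains N × 2^c copies after c cycles. It crosses the detection threshold Q when c = Ct, giving N = Q × 2^(−Ct).

Second, remove differences in RNA input by dividing target copies by reference copies. The ratio is A × 2^(−ΔCt), where ΔCt is the target Ct minus the reference Ct, and A is a constant for that pair of assays. Use the mean of the technical replicates for each Ct.

Third, divide the transformant's ratio by the control ratio. The constant A cancels, leaving the fraction of transcript remaining, R = 2^(−ΔΔCt). Here ΔΔCt is the transformant's ΔCt minus the mean ΔCt of the 24 h controls.

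Fourth, convert the remainder to repression, which is 100 × (1 − R) percent. A shift of three cycles would mean that one eighth remains, or 87.5% repression.

Fifth, repeat the calculation for each transformant, pair each value with the oxygen uptake from its own flask, and show the variation among the three.

No step assumes that R stays constant over time, because every term refers to the same moment. A later sample would answer a different question, and there is no need to engineer longer-lasting silencing. Take the single 24 h measurement and report it, uncorrected, beside the respiration rate.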